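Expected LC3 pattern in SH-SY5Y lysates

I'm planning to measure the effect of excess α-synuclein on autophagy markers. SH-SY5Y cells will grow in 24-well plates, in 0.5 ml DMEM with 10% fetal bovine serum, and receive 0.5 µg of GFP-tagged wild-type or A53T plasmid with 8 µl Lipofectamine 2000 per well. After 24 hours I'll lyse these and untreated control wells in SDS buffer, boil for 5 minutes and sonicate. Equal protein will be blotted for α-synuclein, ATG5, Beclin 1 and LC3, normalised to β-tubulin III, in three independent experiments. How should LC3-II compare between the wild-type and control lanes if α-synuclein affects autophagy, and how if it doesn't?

The wild-type and control wells differ in more than α-synuclein: only the former receive cationic lipid, plasmid DNA and GFP. Lipid-DNA complexes stress and damage endosomes, recruit LC3 and promote autophagosome accumulation, raising LC3-II whatever the plasmid encodes. Untreated cells cannot cancel this effect, and tubulin normalisation corrects only for loading.

To mislead, the reagent effect need only rival that of α-synuclein, which is likely here. The dose of 8 µl per 0.5 µg DNA is 16:1, against a usual ratio of roughly 2:1 to 5:1, and in 0.5 ml it will probably be toxic. Moreover, nearly every cell encounters lipid, whereas typically only a minority of SH-SY5Y cells express the construct.

A second limit is that LC3-II rises with either increased autophagosome formation or blocked clearance, and can fall when formation is inhibited. Even a real change would therefore not reveal the direction of flux.

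LC3-II will most likely be higher in the wild-type lane than in the untreated lane whether or not α-synuclein affects autophagy. A real effect would enlarge or reduce that rise, but could not be separated from it, and ATG5 and Beclin 1 changes would be similarly ambiguous. The comparison needs a GFP-only plasmid delivered identically, with lipid titrated down to roughly 1 to 2.5 µl, and each condition run with and without bafilomycin A1 for the final few hours. A difference from GFP-only would then indicate an α-synuclein effect, while matching levels and flux would indicate none detectable. A53T versus wild-type is already matched for lipid, provided expression is similar.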